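A well of gel can look empty after a week and still hold a productive mammary clone. I read that replating such wells yields colonies. Counting only visible organoids therefore makes a population with small clones seem to have fewer progenitors than it does.

I also read about small immune cells from mouse tumours, whose proton currents are so slight that leak skews the usual voltage check. Rules devised for large currents would probably throw out valid cells. In each example, being faint gets confused with being absent.

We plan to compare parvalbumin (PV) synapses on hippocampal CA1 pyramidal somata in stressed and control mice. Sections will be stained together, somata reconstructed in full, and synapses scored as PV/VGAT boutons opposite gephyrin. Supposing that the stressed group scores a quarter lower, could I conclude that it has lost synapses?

My score depends on a signal clearing a threshold, so weaker objects and fewer objects would give the same result. Gephyrin is my version of organoid visibility or current size. If stress thinned the scaffold, surviving synapses could become my empty-looking wells, and I would report a loss that never occurred.

On neocortical somata, about 20–35% of real inhibitory synapses can lack detectable gephyrin. Labs don't all agree, and CA1 is another region, so I have only grounds to check. I'll define synapses as PV/VGAT boutons with GABA-A receptor α1 facing the soma, calibrate distances with shifted channels, and score gephyrin independently. True loss should lower the receptor-confirmed count, whereas scaffold thinning alone should lower just the gephyrin-positive fraction. Serial electron microscopy of some negative contacts should show whether they are real synapses.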